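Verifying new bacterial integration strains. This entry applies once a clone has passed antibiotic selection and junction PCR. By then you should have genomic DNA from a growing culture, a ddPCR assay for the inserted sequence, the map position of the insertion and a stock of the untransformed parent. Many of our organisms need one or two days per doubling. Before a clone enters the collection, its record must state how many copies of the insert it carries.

1. Pick a single-copy reference within about 10 kb of the insert, outside the homology arms and absent from the vector. Neighboring loci replicate almost together, whereas one insert near the origin can read around 1.5 against a terminus gene.
2. Do this however slowly the organism grows. Replication may be slow too, so borrowed fork speeds cannot justify a distant reference. Older cultures may also remain biased.
3. Run both assays in duplex and report λ_insert/λ_neighbor, where λ = −ln(negative droplets/total droplets). The logarithm accounts for multiply occupied droplets.
4. Measure native site/neighbor in replicate parent cultures at the same stage. The provisional range of 1.0–1.2 rests on little evidence, so these controls define yours.
5. If you keep a distant reference, measure neighbor/distant in both strains, and divide insert/distant by the value from the same extract, because bias may vary between harvests.
6. Test clones reproducibly above baseline for backbone and extra insertions. Confirm every locus by spanning PCR or sequencing, because counts do not establish structure.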